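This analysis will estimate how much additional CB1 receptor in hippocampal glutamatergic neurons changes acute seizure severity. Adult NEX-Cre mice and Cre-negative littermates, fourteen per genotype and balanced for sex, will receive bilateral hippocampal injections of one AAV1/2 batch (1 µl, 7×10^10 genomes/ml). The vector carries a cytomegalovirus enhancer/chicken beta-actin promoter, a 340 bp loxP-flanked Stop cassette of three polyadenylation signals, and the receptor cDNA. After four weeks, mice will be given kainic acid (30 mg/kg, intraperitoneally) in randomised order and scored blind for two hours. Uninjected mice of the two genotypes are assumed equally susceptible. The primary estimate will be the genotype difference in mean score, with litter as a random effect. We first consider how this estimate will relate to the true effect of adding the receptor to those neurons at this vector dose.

Your comparison depends on the vector being silent in Cre-negative mice, so the main thing to consider is leak through the Stop cassette, either by read-through or from genomes that lost it during production. Leak would give the controls some extra receptor and probably shrink the difference. To matter, though, it would have to produce a substantial fraction of the activated effect. Three polyadenylation signals terminate transcription efficiently, and your dose is modest, at 7×10^7 genomes per side. Trace expression should add little to the abundant native CB1 in the hippocampus.

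Surgery, capsid exposure and vector load could also affect seizures, but both groups share them. The Cre allele itself is covered by your assumption of equal susceptibility.

I would expect the genotype difference to be close to the true effect, with any attenuation from leak small beside the sampling error at fourteen mice per group. It describes added receptor in the transduced glutamatergic neurons that express Cre in adulthood, chiefly pyramidal cells, at this vector dose and kainate challenge. The primary analysis can stand as planned.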